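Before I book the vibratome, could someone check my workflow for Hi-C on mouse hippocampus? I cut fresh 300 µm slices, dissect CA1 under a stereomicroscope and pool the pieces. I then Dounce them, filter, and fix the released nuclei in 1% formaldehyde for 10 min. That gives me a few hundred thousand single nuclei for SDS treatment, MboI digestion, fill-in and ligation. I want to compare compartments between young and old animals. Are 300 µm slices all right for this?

Yes, keep your slices as they are. Thickness becomes a problem when MboI has to work inside an intact fixed section, as it does when cells must remain in position for later microdissection. In that setting you would aim for about 10 µm, because thicker tissue digests poorly.

You homogenize and filter before adding the enzyme. MboI therefore meets individual nuclei in suspension, and the dimensions of the slice they came from have no bearing on its access. Cutting at 10 µm would only make CA1 harder to collect and chop up many of the nuclei you want to recover whole.

Carry on with the standard in situ protocol for isolated nuclei. Quench the fixative, inspect the suspension for clumps, and use similar numbers of nuclei from each animal. Save the usual undigested, digested and ligated aliquots for a gel, where you should see long DNA become a smear and then shift back upward. Process young and old samples together so that age is not confounded with batch, and call compartments as you normally would.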